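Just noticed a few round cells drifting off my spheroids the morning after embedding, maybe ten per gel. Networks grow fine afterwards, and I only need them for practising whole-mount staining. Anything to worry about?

No, that's normal. Spheroids usually shed a few loose or dying cells during pipetting and embedding, and ten per gel with good networks afterwards won't affect your staining practice. I'd only look again if whole spheroids started crumbling or sprouting dropped off.

Go ahead and stain them. The strays may show up as bright round dots, since dead cells can bind antibody nonspecifically, so include one secondary-only gel to learn what background looks like.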